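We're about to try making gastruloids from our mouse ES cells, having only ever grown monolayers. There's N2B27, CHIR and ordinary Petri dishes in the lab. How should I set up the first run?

Order low-attachment U-bottom 96-well plates first, since elongation depends on starting size and each well gathers its cells into one aggregate. Aggregates fuse in Petri dishes, and hanging drops of N2B27 tend to form several of unequal size per drop.

- Dissociate healthy, subconfluent cells, wash twice in PBS and resuspend in N2B27 at 7,500 per ml.
- Seed 40 µl (300 cells) per inner well, with PBS around the edge. Include rows of 150 and 500 cells, since lines differ.
- At 48 hours, expect one smooth sphere per well. Add 150 µl of N2B27 with 3 µM CHIR, giving a few controls plain medium.
- At 72 and 96 hours, replace 150 µl with plain N2B27, keeping the tips off the bottom.
- Look for elongation between 96 and 120 hours.

Serum/LIF cultures suit this timing, while 2i cultures may need a later pulse. If the spheres stay round, try fresh CHIR at 2 to 5 µM.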